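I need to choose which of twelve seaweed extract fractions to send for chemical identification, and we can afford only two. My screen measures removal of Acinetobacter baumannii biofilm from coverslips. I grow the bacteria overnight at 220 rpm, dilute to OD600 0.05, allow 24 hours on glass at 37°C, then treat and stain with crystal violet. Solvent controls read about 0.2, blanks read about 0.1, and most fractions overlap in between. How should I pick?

The 220 rpm overnight culture is what catches my eye. With this species, a shaken starter goes on to make much less biofilm on glass than one left still, however carefully you match their densities. You have only about 0.1 absorbance unit between no removal and complete removal, so choosing the two lowest readings could spend your budget on noise.

Hold off on the shipment and widen that window first. Start at least three independent cultures without shaking and three with it, all for about 24 hours at 37°C. Mix the still ones only when you collect them, bring everything straight to OD600 0.05 in fresh low-salt LB, and grow untreated coverslips as before. Subtract the blank and divide the still signal by the shaken signal. Expect an increase, but rely on your own ratio for its size.

If the controls are now strong and their scatter is small beside the differences you care about, rescreen all twelve fractions using only still starters. Rank them by percentage removal against solvent controls from the same culture, leaving out the earlier screen. Send the two that lead consistently across independent cultures.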